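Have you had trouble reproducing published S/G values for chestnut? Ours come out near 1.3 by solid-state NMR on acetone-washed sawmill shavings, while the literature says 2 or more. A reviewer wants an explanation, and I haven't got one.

Residual tannin is the likeliest explanation. Chestnut heartwood is rich in ellagitannins, which neat acetone removes poorly. Their signal near 145 ppm overlaps guaiacyl and lowers apparent S/G.

Mill bark-free shavings, extract three times with 70% aqueous acetone, then with hot water until the washings stop turning blue-black with ferric chloride. Dry and rerun. A smaller 145 ppm signal and higher S/G would give the reviewer direct evidence.

If it stays low, bound tannin may remain, or your calculation may count free phenolic syringyl signal near 148 ppm as G. Subtracting a softwood spectrum can also roughly halve S/G, probably because its 153 ppm shoulder removes real S. If you did that, fit S at 153 ppm and G at 148.5 and 146.5 ppm instead, with only amplitudes varying between samples. This doesn't always help, so check it independently.

Published values often come from pyrolysis or thioacidolysis, which favour S, so run one extracted sample by the cited method. Send that with the before and after spectra, and label your NMR ratio as apparent S/G.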